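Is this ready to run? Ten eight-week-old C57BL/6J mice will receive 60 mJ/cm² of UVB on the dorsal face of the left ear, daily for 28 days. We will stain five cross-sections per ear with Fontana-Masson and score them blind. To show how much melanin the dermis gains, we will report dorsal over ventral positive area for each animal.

Not until we have looked at your denominator, which is assumed to be unaffected simply because it isn't the target. If a comparator drops under the experimental condition, everything divided by it grows.

Yeast geneticists meet this when they score DNA repair against colonies from an intact control plasmid. A control carrying chromosome-end repeats can fail in one helicase mutant, probably because of those repeats, and a low count flatters repair.

Your ventral dermis is a sinking control too. With this strain and schedule, its melanin falls below unirradiated levels, and the two faces together stay near normal. You would overstate the dorsal increase and could announce a net gain that isn't there.

Add matched shams, and process all the slides together with one threshold. Express melanin area per millimetre of ear length, so that faces can be summed. Compare dorsal with sham dorsal, ventral with sham ventral, and total with sham total. Claim a net dermal gain only if the total rises.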